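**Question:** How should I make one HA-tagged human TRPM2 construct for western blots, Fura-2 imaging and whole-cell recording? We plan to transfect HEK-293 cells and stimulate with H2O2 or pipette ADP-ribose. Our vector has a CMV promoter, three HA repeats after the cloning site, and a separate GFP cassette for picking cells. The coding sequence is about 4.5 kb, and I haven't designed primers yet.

**Best answer:** Poor transfection is the usual worry with a plasmid this big, but your GFP will let you choose cells that took it up.

Think instead about what you attach, since a single modified protein will represent the natural one in every assay. Extra bulk or charge beside a working surface can spoil its contacts while the molecule looks perfectly healthy. Microscopists meet this with an inhibitor of the enzyme BACE1, which binds much more weakly when it carries the dye Alexa647, possibly because the dye alters how it touches the enzyme.

Your attachment would follow NUDT9H, the C-terminal domain that human TRPM2 needs for gating. Read through all three repeats and you will underestimate the channel's activity, probably because that domain is disturbed. Triple HA nearly abolishes the H2O2 response and strongly reduces ADP-ribose currents. Yet the protein reaches the surface at the expected size, so you might well blame your stimuli.

One HA copy largely restores function. Design the reverse primer to omit the native stop and encode a single HA followed immediately by a stop codon, ahead of the cloning site. Confirm that the vector's repeats lie beyond it. Then compare tagged, untagged and mock-transfected cells, using H2O2 for imaging and 0.2 and 0.6 mM ADP-ribose at matched pipette calcium for recording. If the blot is faint, load more protein and keep the single copy.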